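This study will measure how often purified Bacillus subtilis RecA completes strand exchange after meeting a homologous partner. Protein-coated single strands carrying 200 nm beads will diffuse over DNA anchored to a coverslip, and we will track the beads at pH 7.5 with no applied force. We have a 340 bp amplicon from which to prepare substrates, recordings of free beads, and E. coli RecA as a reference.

**Substrate.** The amplicon will not serve directly as the target. Short blunt duplexes barely react with E. coli RecA under these conditions, so a negative result would say little about our protein. We will anneal a 5′-anchored 340-nucleotide strand to a centered 264-nucleotide outgoing strand and gel-purify the hybrid. This leaves two 38-nucleotide single-stranded tails, complementary to the invading strand, which probably ease invasion.

**Endpoints.** Efficiency will equal wash-resistant tethers divided by all encounters longer than 200 ms. Only tethers whose Brownian motion matches a 340 bp duplex standard will count as products.

**Controls.** Reactions without protein, with ADP, or with heterologous DNA should give a few percent at most. The E. coli reference should give roughly 10–20%. Release of beads attached to the outgoing strand will separately test displacement.

**Scope.** These expectations rest on limited work with the E. coli protein, so a Bacillus pilot will set the number of fields. Because tails may permit initiation by protein-assisted annealing, we will draw no conclusions about initiation within intact duplex.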